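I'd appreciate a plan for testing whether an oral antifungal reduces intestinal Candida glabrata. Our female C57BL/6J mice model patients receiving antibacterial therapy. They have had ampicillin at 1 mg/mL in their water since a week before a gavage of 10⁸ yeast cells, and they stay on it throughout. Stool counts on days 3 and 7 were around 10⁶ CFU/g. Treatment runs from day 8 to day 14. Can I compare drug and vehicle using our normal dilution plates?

Yes, ordinary serial dilution suits this experiment. Sparse counts and spontaneous clearance are chiefly a concern when mice must keep their resident bacteria. Such animals may hold only about 10³ CFU/g in the cecum or lose the yeast altogether, and labs differ enough that a local untreated pilot is needed. Your mice receive continuous ampicillin as part of the condition being modeled, and their burden is already high. Go ahead as planned.

1. Randomize cages to drug or vehicle, with several cages per arm and similar day 7 burdens. Cage mates exchange yeast through feces, so keep the arms apart.
2. Maintain the same ampicillin supply, handling and dosing schedule in both arms. Watch water intake, since it determines antibiotic exposure.
3. Collect fresh stool from each mouse just before the first dose and on days 10, 12 and 14. Collect cecal contents at the end.
4. Weigh and homogenize each sample, make tenfold dilutions, and spread 0.1 mL on chromogenic Candida agar. Include lower dilutions as treatment takes effect. Check for drug carryover by adding a known number of yeast to a treated sample and confirming their recovery.
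5. Count coded plates with well-separated colonies. Multiply colonies by the dilution factor and homogenate volume, then divide by the product of plated volume and sample mass in grams. For 50 mg in 1 mL, 50 colonies at 1:100 would mean 10⁶ CFU/g.
6. Compare day 14 log CFU/g between arms, adjusting for baseline and accounting for cage. Report the difference with a confidence interval, and list any negative samples as below the detection limit.

The vehicle arm will show whether carriage stays steady in your facility. A fall relative to that arm can be read in the usual way, as antifungal activity in antibiotic-treated mice.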